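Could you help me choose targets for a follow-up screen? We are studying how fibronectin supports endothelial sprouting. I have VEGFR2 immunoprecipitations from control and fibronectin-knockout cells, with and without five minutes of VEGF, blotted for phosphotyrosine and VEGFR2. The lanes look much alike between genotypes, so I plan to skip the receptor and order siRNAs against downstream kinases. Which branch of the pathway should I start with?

Hold the order, because your blots have not ruled out the receptor. VEGF reaches only surface VEGFR2, whereas your precipitates include the internal stock. Losing a matrix protein can redistribute a receptor, and an opposite change in activation can conceal that shift.

1. Repeat the stimulation, setting aside untreated sister dishes, since VEGF drives internalization.
2. Label those intact cells with membrane-impermeable biotin, quench, lyse and collect on streptavidin.
3. Quantify captured VEGFR2 over a stable surface control (S), input VEGFR2 (T), and vehicle-subtracted phospho/total from the stimulation (R). Probe the captured material for the coreceptor neuropilin-1 too.
4. Normalize each value to control cells and compute R × T/S per replicate. Present this activation per surface receptor beside R and S.

If S or the index shifts, test whether restoring fibronectin reverses it, and add trafficking and coreceptor genes to your screen. If everything holds steady, looking downstream is better justified. Keep sprouting as your readout either way, because cell behavior may follow overall phosphorylation more closely than the index.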